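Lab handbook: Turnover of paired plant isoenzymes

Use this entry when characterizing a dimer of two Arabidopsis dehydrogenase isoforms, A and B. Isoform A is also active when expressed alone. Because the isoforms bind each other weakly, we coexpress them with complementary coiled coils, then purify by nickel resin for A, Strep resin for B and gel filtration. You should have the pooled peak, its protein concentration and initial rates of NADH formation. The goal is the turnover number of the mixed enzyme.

Most people begin by confirming two gel bands and dividing the rate by enzyme concentration. However, a mixture of AB and AA also gives two bands and can elute as one peak. A stable homodimer can make up about half of a preparation despite tethering and both affinity steps. That estimate comes from limited receptor evidence, so establish the value for each batch.

1. Label A and B with different fluorescent tags, and run fluorescence-detection gel filtration with and without the coils and any ligand. This reveals the competition. Be suspicious if AA forms readily while AB requires the coils.

2. Measure the A:B molar ratio, R, in the assay pool by calibrated fluorescence or quantitative mass spectrometry. Never skip this step, because the correction depends on it. When only AA and AB are present, the AB fraction is f = 2/(R + 1), so R = 3 indicates half AB. Sample across the peak, since drift suggests overlapping species.

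3. Cross-check by cryo-EM if the dimers are large and distinct enough to classify. Allow for both and count before rejecting classes, because cleanup can hide one species. Treat the counts as approximate.

4. Find one mutation that disrupts AA and another that disrupts AB, to obtain an independent comparison and a negative control. The model is EGFR/HER2, where a flexible linker in place of EGFR's dimerization arm breaks up homodimers but leaves heterodimer formation and HER2 phosphorylation intact. Replacing HER2's arm impairs the heterodimer. Our enzymes need their own mutations, and each mutant batch needs its own R.

5. Assay AA with identical buffer, substrates and temperature so that its share can be subtracted. For independently acting dimers, k_AB = [k_obs − (1 − f) × k_AA]/f, where k_obs is turnover per total dimer. Propagate the error in f and compare with the AA-deficient batch to test this assumption.

6. State that the result applies to tethered enzyme. If f is unknown, record only the batch's activity and mark the AA contribution undetermined. That activity is not a lower bound, because it overstates AB whenever AA is faster.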